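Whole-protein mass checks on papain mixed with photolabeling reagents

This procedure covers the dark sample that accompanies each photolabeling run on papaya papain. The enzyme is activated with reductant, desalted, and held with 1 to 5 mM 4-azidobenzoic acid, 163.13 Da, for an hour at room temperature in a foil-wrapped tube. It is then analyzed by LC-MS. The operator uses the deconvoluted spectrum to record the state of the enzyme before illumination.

Spectra of a reactive-cysteine protein exposed to millimolar aryl azide can contain two new species within an hour, one heavier and one lighter than the parent. The thiol itself attacks the azide, so excluding light, copper and alkyne does not guarantee unchanged enzyme.

1. Deconvolute from at least 100 Da below reduced papain to several hundred above it, because a window starting at the parent hides one product.
2. Calculate the sulfenamide shift as average reagent mass minus 28.01 Da, here +135.12 Da. Nitrogen is released, so do not expect +163 Da.
3. Check for sulfur loss at −32.06 Da. Do not confuse it with dehydroalanine, which lies at −34.08 Da.
4. Compare with vehicle-only and thiol-blocked enzyme, since both products should require reagent and a free thiol.
5. Repeat with a softer ion source. The origin of sulfur loss is unsettled, and a shift of signal toward the adduct points to gas-phase breakdown.
6. Follow the dark reaction over time at your working concentration. Support comes from just one other protein and azide, so the extent in papain must be measured.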